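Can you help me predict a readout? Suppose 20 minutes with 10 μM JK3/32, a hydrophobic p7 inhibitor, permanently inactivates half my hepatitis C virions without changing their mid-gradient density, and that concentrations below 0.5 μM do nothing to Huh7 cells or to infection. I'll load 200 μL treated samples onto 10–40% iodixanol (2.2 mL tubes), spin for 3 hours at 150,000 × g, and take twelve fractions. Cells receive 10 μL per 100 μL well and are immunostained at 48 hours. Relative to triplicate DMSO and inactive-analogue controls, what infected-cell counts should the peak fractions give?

I'll start with where the inhibitor goes, because drug reaching the cells could add to the effect on virions. The load contains 2 nmol. Spread evenly through 2.2 mL, that would be about 0.9 µM, or 0.09 µM after the tenfold dilution into the well. To reach 0.5 µM on cells, a fraction of about 180 µL would need to contain 5 µM, which is nearly half of all the drug loaded.

Could that much reach mid-gradient? A free small molecule barely sediments, and I estimate roughly 3 mm of diffusion in three hours, whereas the virus bands more than a centimetre down. A hydrophobic compound could travel with virions or membranes, but even 10^10 particles carrying a thousand molecules each would move only about 1% of it. Serum lipoproteins would mostly stay high in the tube, and albumin would move only a short way. Carryover into the peak should therefore be far below the threshold, although the top fractions could approach it.

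Next I ask whether the count could saturate. If the control peak delivered two infectious units per cell, halving the dose would only lower the infected share from 86% to 63%. At 0.2 units per cell, it would fall from 18% to 9.5%, which is nearly proportional. I don't know your titre, but the control wells will show this directly, and dilution fixes it. Some secondary spread by 48 hours should multiply both arms similarly while most cells remain uninfected.

Since the inactivation is permanent and density is unchanged, I expect the peak in the same fractions, with about 50% of the infected-cell counts of either control. The DMSO and inactive-analogue peaks should match, so 1,000 positive cells in those wells would correspond to roughly 500 with JK3/32, provided the control wells are below about 20% infected.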